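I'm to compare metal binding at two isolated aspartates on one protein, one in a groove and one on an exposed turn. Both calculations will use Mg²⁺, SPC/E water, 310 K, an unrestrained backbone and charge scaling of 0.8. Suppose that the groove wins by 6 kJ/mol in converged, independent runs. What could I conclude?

This is a ranking made under one setting, and those can mislead when the contestants need different settings. In cell fusion assays, a shortened receptor rescued by a peptide looks unduly poor on the intact receptor's schedule, probably because it engages slowly.

Charge scaling has such a trap: 0.8 can underbind Ca²⁺, handing Mg²⁺ a spurious lead of about 3 kJ/mol unless each is calibrated against acetate, which puts calcium near 0.85. But that requires two different ions. I have magnesium meeting aspartate on both sides, so there is no second ion for the factor to shortchange.

I'll keep 0.8 for both, report the difference with its uncertainty, and conclude that the model predicts tighter magnesium binding in the groove.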